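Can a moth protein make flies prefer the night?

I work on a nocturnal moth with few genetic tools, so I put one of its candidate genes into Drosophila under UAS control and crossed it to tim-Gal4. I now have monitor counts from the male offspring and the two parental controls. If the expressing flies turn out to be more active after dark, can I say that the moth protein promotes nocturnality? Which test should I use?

Day/night activity in tim-Gal4 flies can change when they express a protein with no role in timing, such as β-galactosidase. Their free-running period and rhythm strength can look perfectly normal meanwhile. Your design changes two things at once, the presence of the moth protein and the burden of producing something, so no test on those three genotypes can separate them.

Get UAS-lacZ and UAS-luciferase in your construct's background and copy number, ideally in the same vector and site. Run all three lines with and without the driver, plus the outcrossed driver alone. Monitor roughly 32 males of each simultaneously, through five light-dark days and four or more in darkness.

Give each animal a score of (day mean − night mean)/(day mean + night mean), keeping the lighting conditions apart, and look at both means too. Then use ANOVA and Tukey's test. Above all, the moth protein must consistently differ from both driven reporters, as well as its parental controls, without the undriven lines explaining the difference. If the reporters shift activity just as much, write "no evidence of a specific effect."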